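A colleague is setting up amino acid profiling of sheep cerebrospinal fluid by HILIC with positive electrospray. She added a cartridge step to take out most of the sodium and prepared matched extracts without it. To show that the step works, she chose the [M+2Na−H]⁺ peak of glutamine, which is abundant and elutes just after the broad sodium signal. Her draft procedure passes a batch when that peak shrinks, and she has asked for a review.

An adduct peak forms when recovered analyte ionizes and takes up sodium, so its area reflects recovery, ionization efficiency and adduct fraction together. Sodium feeds the last but suppresses the second. Removing over 90% can therefore enlarge the adduct of a polar, later-eluting amino acid like glutamine, and her rule could reject good batches. Shrinkage is expected only for the earliest, least polar ones, such as phenylalanine. She should judge removal by the sodium formate cluster at m/z 226.95. Support is limited and comes from plasma, so she should check each adduct's direction in her matched extracts.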